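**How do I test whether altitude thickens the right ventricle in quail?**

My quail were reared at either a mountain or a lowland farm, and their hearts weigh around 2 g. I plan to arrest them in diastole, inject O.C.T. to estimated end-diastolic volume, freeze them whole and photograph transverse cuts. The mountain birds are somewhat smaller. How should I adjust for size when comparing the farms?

**Best answer**

Change your fill first, because no size adjustment can rescue a torn wall. Even one predicted stroke volume can split the right ventricle during freezing, probably because the medium expands as the wall loses its stretch. If thinner walls tear more readily, discarding them could also bias your altitude comparison.

Weigh each heart and give each ventricle half its predicted stroke volume: 0.5 × 0.175 × M^1.05 mL, with M in grams. At 2 g, that is 0.18 mL, roughly a third of your planned amount. Draw off any excess, however sound the heart looks.

Nobody has established the best fraction, so try it on a few spares. Reduce it if you find splits, and look for leaks before topping up collapsed cavities. Use the same fraction for both farms.

For size, divide mean free wall thickness by 2 × √(A/π), where A is the total section area, and compare one value per bird. This is a standardized index, and the underlying thickness need not match the living heart's.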